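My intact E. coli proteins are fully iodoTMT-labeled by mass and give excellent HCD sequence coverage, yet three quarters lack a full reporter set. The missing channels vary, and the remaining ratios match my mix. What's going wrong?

Your HCD energy is probably too low to release reporters efficiently. Intact proteins give good backbone fragments at energies that leave most tags uncleaved, so reporters hover near the detection limit and drop out at random. Your correct masses and ratios argue against a chemistry problem.

I would work through these in order:

- Acquire two scans per precursor, HCD at 80% normalized energy for reporters and CID at 25% (or your current HCD) for identification. Stepped 30/40/50 is usually still too gentle. The optimum may vary by instrument, so also try 60, 70 and 90 on the same sample. If reporters rise as large fragments disappear, you have the cause. The extra scan costs some identifications, so judge by the number quantified.
- If energy helps only partly, collect more ions. Raise the maximum injection time to 250 to 500 ms if scans are timing out, or raise the AGC target if they are not.
- If reporters appear in the raw spectra but not your results, check the intensity cutoff and try a 20 ppm extraction tolerance.

Before rerunning, sum reporters across each proteoform's scans and charge states, which may complete some sets. Exclude cysteine-free proteins from your success rate, since they carry no tag. Even with two scans, plan on full sets for perhaps a little over half of the rest. For important proteins that still fail, use an inclusion list with repeated high-energy scans.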